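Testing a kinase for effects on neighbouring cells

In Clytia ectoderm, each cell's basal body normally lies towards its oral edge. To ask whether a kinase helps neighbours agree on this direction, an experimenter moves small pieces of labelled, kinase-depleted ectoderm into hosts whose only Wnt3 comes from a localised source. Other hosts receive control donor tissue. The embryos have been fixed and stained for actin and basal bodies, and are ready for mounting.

Establish that each graft has merged into the epithelium before looking at its polarity. An incompletely integrated graft can behave as an aboral pole and redirect distant cells even when the kinase is present, so survival alone is an inadequate criterion.

Mount without compression and image actin deeply enough for side views. Taking ungrafted ectoderm as the standard, flag protrusions, radial rosettes and smooth boundaries wrapped in elongated cells. Report how often each treatment is flagged, and base conclusions about neighbour polarity on flush, unflagged grafts.

Next calculate atan2(Δy, Δx) from apical centroid to basal body, listing offsets under 1 µm as unpolarised. Compare circular means and spreads within and around the grafts, with embryos as replicates. False poles organise cells radially. Core polarity knockdowns reverse aboral neighbours but leave oral and lateral ones normal, so the flanks are especially informative. Record distance from the Wnt3 source, since reversal may disappear close to it.

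These descriptions come from little material. Verify any effect in flat tissue by injecting morpholino and tracer into one blastomere at about the 16-cell stage.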